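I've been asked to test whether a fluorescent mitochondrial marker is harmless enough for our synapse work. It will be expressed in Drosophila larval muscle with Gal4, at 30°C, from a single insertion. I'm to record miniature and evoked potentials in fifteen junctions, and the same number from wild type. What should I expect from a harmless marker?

My first thought is identical recordings, but I'm adding two things and comparing with neither. Whatever delivers a reagent can have consequences, and an untouched control charges them all to the reagent. It reminds me of mast cells, which bind antibodies of any specificity: against a control that omits the antibody, they seem to carry markers they lack.

Here I could condemn the marker for Gal4's behaviour. I couldn't deduce the direction, and the mechanism is unknown, but a muscle driver at 30°C can take 35–40% off quantal size and add about 50% to quantal content. I should expect small miniatures and nearly normal evoked potentials even if the marker is innocent.

I'll add heterozygous driver larvae, reared with the others, and judge the marker against those. Wild type will tell me how much they are already compensating. If marker larvae keep the small miniatures but have wild-type quantal content, I mustn't pass them because they differ from only one control: they may have lost compensation. Before blaming the marker, I'll repeat at 25°C and check its expression, since compensation for impaired receptors can fail through heat.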